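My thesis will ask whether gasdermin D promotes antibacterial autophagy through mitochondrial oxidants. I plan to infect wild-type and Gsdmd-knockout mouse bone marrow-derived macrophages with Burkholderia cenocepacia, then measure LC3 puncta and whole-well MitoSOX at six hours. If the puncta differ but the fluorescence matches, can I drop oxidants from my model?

A well's reading sums the fluorescence present after infection and washing. Wild type lyses more than the knockout, so the comparison changes both genotype and lysis. A tie therefore cannot establish gasdermin D independence.

It follows that you need a comparison at matched lysis. Run both genotypes with and without 5 mM glycine, present from one hour before infection onward, and confirm that it equalizes lactate dehydrogenase release. Expect wild type to read higher under glycine. Report both conditions, attach that difference to protected cells, and keep oxidants as a candidate link to autophagy.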